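Dear student,

A treatment that alters how a signal is made can seem to alter what the signal reports. Senescent cells given bafilomycin may fail their usual stain a week later, probably because the lysosomal enzyme behind it remains disrupted. They seem to have vanished, although they are still in the dish.

The error can also run upward. Anti-androgens can raise the viability signal of prostate cancer cultures, apparently because each cell converts more of the dye, and so they suggest growth where cell number is flat or falling.

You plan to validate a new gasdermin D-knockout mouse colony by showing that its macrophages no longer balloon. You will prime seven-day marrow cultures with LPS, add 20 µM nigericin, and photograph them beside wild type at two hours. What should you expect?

Your evidence is also indirect, and your stimulus can generate it independently. Ballooning is your stain, and water balance is the machinery behind it. Both genotypes may therefore swell, and you could reject a sound colony.

Nigericin can make knockouts look necrotic even with apoptotic caspases active, probably by upsetting osmotic balance. Labs disagree on this, so keep a nigericin well to check, but judge shape with 5 mM ATP, alongside an NLRP3-inhibited control. Film with propidium iodide and a caspase-3/7 reporter. Both genotypes will turn reporter-positive, so look at the order: the signals should rise together in wild type, while the reporter should lead by about an hour in the shrinking knockouts.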